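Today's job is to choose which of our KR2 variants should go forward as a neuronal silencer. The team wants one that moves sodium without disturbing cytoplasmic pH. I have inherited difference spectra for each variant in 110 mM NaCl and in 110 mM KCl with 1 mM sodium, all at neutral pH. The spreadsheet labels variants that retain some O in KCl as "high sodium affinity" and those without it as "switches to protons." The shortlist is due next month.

The shortlist depends on those labels, and neither follows from these spectra. Wild-type KR2 weakly transports potassium, which yields a little O where 1 mM sodium by itself yields almost none. A supposedly high-affinity variant could simply accept potassium more readily, which would matter greatly in potassium-rich cytoplasm. The rejected variants may be fine, because O can fade without any change in transport. One proposal is that sodium-free O resembles the dark state and cancels in difference spectra.

First, I need a baseline containing 1 mM sodium and no potassium, made up with the non-transported cation N-methyl-D-glucamine (NMG).

Second, I will measure every variant in that buffer, in 110 mM sodium, and in 1 mM sodium plus potassium, keeping pH and ionic strength equal. Whatever potassium adds above NMG counts as a potassium response, subject to a titration with sodium held constant. This is the step most likely to reorder the list.

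Third, I will voltage-clamp whole cells with those cations in the pipette, since outward pumps load from the cytoplasm. Constructs with tiny currents will get trafficking signals on both ends.

Fourth, I will extract two amplitudes and two time constants from each light-off decay and compute τ = (A₁τ₁ + A₂τ₂)/(A₁ + A₂). Until it saturates, a real substrate should give more stationary current and a shorter τ as its concentration rises.

Fifth, I will address the pH concern by recording at internal pH values from 6 to 9 in low sodium, with an established proton pump for comparison. A flat response argues against proton pumping, unless proton affinity is very high.

Sixth, I will pair spectra with single-flash currents under identical sodium and pH conditions, scoring components by charge, Aτ.

Published experience is mixed, and mutants need not follow wild type. Whoever takes a candidate forward should confirm its selectivity in their own cells.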